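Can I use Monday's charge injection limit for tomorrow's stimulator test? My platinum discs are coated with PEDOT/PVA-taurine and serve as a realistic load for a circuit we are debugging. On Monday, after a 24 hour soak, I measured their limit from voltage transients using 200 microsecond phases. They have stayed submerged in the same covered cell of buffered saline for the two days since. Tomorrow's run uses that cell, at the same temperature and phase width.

**Best answer:** An earlier limit becomes suspect when this coating is subsequently dried and sterilised with ethylene oxide. That processing tends to reduce injectable charge even if storage capacity looks steady, and it calls for a new baseline after rehydration. Your discs have simply remained in saline, so you measured them in the state in which you will use them.

Go ahead with Monday's figure. Multiply it by the geometric area and divide by 200 microseconds to obtain the limiting current, then stay below that with your normal margin.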